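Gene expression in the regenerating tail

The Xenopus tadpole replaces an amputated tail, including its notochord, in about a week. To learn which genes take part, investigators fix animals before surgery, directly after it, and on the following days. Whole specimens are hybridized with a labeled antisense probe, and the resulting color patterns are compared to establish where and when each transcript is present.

The customary practice is to process all stages identically and stop development when the strongest looks ready. For the notochord, this tunes the assay to the one stage that reagents enter easily. The tissue is enclosed before surgery and covered again a day afterwards, so constant expression can masquerade as a brief response to wounding.

Conditions should instead be established on healed specimens. At one and two days, three steps are prolonged together: proteinase K treatment to 15 minutes, individual washes in PBS with 0.2% Tween to 10 minutes, and incubation in BM Purple with levamisole to approximately 24 hours. Enzyme strength is adjusted from a starting value of 10 µg/mL at room temperature until the notochord stains and the regenerating tip survives. Newly cut tails serve as positive controls, while darkening sense controls signal that development should end.

Support for these times is qualitative and confined to weakly expressed genes, and plentiful transcripts may develop sooner. Because recovered staining does not prove equal access, differences between stages require confirmation by section hybridization or a reporter line.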